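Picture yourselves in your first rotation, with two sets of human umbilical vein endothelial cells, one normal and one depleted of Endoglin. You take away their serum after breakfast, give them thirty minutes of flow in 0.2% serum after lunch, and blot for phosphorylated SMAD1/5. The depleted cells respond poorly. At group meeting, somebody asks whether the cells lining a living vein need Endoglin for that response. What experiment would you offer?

Run your main comparison in 20% serum, without starving, and sample control and depleted cells at thirty minutes and twenty-four hours. A vein has plentiful BMP9 and continuous flow. Your assay offered hardly any BMP9, so Endoglin, which helps catch it, could look essential. Restore the serum and you should see no early deficit. Wait a day and the depleted cells should have more phosphorylated SMAD1/5 than controls. Call Endoglin necessary only if a deficit remains with ligand abundant, and remember that this picture from cultured cells still awaits confirmation in vessels.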